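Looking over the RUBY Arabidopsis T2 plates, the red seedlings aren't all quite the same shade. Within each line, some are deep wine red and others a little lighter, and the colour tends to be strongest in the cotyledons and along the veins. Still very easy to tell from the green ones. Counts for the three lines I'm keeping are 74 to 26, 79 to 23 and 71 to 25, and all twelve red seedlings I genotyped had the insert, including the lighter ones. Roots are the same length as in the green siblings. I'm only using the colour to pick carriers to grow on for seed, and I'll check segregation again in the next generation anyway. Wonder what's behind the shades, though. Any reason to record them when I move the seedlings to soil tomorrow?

There's no need to record them for picking carriers. All three lines fit 3:1, the lighter seedlings carry the insert, and root growth is normal.

The shades probably reflect dosage in part, since about a third of the red seedlings should be homozygous and may make more pigment. Seedling age and ordinary variation in expression blur that distinction. Strong colour in cotyledons and veins is also normal, and likely reflects promoter activity, tyrosine supply and time to accumulate pigment.

If you'd like homozygous stocks, this is all I'd do:

1. Move eight to ten healthy red seedlings per line. Even chosen at random, that gives you better than a 95 percent chance of including a homozygote, and favouring the darker ones may improve the odds.
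2. Harvest each plant's seed separately.
3. Sow about 40 to 50 T3 seeds per plant for your planned segregation check, and keep the families that are entirely red.

If you're curious, adding a D or L to the pot labels will let you see whether the dark ones were the homozygotes, but the T3 plates will identify the right families either way.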